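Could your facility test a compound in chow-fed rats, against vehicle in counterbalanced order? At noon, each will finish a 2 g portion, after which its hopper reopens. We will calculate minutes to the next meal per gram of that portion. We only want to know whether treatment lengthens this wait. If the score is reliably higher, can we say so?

Order effects would be the usual concern, but your counterbalancing handles them.

Dividing by an input does assume that it explains the whole response, so omitted contributions swell the quotient. With spontaneous meals, leftover food and baseline waiting make small meals look especially satiating. That is why measuring satiety normally calls for regressing intervals on fullness, carried forward with square-root emptying.

Your rats may well have leftovers and a baseline wait too. But to distort a comparison of waits, the denominator has to vary, and yours is always 2 g. A higher score therefore means a longer wait, whatever produces it.

So yes, you could say that. We will run the protocol as written and report the paired difference in scores with its confidence interval.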